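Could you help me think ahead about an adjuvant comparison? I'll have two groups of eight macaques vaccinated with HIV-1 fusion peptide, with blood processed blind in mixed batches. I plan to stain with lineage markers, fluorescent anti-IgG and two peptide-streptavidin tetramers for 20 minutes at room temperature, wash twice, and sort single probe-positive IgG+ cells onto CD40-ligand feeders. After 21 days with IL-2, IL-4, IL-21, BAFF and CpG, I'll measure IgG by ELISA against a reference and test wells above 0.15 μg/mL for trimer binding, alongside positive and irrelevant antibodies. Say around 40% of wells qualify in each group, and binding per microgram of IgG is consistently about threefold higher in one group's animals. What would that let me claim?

The staining reagents could do more than label. Anti-IgG and tetramers cross-link B-cell receptors at room temperature, potentially altering which clones survive. However, exposure is brief, the feeders supply strong survival signals, and 40% recovery in both groups argues against selection large enough to create a threefold difference.

The hydrophobic peptide can also stick to irrelevant cells, while streptavidin can attract its own binders. Such cells would contribute IgG without trimer binding, but explaining the result would require at least two-thirds of one group's qualifying wells to be irrelevant. That would be conspicuous as wells resembling the negative antibody.

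Carryover is less plausible still. Washing and single-cell sorting leave negligible stain relative to 0.15 μg/mL IgG, and the CpG, cytokines and feeder products are shared by both groups and should not register with anti-IgG detection.

With readings in the assays' working ranges, the result would support the claim that one adjuvant yields probe-selected, culturable IgG B cells whose antibodies show about threefold more trimer binding per microgram. The distribution across wells will show whether this reflects more binders or stronger binders. It would not by itself establish threefold higher affinity, higher serum titres, neutralisation or protection.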